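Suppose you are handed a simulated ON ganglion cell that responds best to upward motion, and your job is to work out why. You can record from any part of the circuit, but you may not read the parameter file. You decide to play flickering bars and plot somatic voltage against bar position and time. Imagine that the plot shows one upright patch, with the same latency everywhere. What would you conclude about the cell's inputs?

Many of you will say that the inputs must all be alike. But a tilt reveals a gradient in excitatory center kinetics, and there are other ways to build this cell. Vary input size or surround across the dendrites, and you get direction selectivity with no distinctive feature in that plot. These effects are substantial. Optimized center size differences give an index of roughly 20%, nearly what kinetics gives. Differences in inhibitory strength, size or kinetics also leave no distinctive mark.

So move your recording one step upstream. Show horizontal black or white bars, each 20 µm wide and updated independently every 50 ms, and record every input separately. Average in 20 ms bins until the two halves of your data agree. Take timing from the central position, and take width and surround from the response peak. Now regress each against vertical position.

In real retina, you would first check that you could resolve such differences above repeat variability. Here you can go straight ahead, so map the inputs before you eliminate anything.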